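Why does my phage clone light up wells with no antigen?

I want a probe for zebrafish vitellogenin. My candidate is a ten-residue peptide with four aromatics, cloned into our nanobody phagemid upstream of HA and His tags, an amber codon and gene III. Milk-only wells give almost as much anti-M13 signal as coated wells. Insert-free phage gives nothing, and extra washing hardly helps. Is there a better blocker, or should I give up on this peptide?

Retest it on a minimal spacer before giving up. Antibody vectors often put about 25 residues between insert and p3, and a hydrophobic peptide joined to that stretch can bind blocked wells despite being selective itself. Your insert-free control only shows that the vector is clean alone. Swapping blockers leaves the suspect fusion intact.

Use inverse PCR to remove the tags and amber codon, so the construct reads signal peptide, your peptide, three alanines, p3. Anti-M13 will still detect it. Resist adding a flexible linker, and go longer only if you lose target binding.

Now for the experiment that matters most. Prepare old and new versions of your clone, plus insert-free phage from both vectors. Match their virion concentrations and run dilution series of all four on vitellogenin and milk-only wells. If the new version loses background but still binds vitellogenin, keep the peptide and stay in that vector. If it still binds everywhere, test bare plastic and individual milk components, because shortening cannot cure an inherently sticky peptide.

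Should you then want a better binder, hold essential residues fixed and randomize the tolerant ones. Keep position one constant, using glycine if tolerated, to limit signal cleavage bias. Do two independent selections of one round each to limit growth bias, and deep-sequence input and eluates. Rank whole peptides by eluate frequency divided by input frequency. Check repeat hits by ELISA, since enriched clones can bind poorly. Finally, test synthetic peptides on the support your probe will use, including your original, as rankings can flip between formats.

Support for the short spacer is limited to one peptide and vector with milk blocking. It is unclear whether length, tags or the amber codon is responsible, and three alanines may be too short for a recessed site. Your side-by-side titration will show whether it suits your case.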